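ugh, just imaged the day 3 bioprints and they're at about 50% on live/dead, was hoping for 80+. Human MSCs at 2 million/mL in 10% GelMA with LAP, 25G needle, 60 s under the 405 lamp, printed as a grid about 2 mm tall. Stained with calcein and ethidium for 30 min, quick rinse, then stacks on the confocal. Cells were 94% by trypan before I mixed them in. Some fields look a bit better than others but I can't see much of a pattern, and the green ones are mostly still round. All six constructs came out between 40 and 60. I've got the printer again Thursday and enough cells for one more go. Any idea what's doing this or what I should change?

My best bet is shear in the needle, since 10% GelMA thickens sharply as it cools. On Thursday, use a tapered 22G nozzle at the lowest pressure that prints, hold the ink around 24 to 26°C and finish within 20 minutes of mixing.

Next is curing damage, which depends on lamp intensity and LAP concentration. Aim for 0.1 to 0.25% LAP and about 10 mW/cm², and find the shortest cure that holds using cell-free ink beforehand, probably 20 to 30 seconds. Drying also kills cells in thin strands, so add warm medium straight after curing each grid.

Round cells at day 3 are normal in such a dense gel. Dropping to 7.5% should help spreading, if it still prints.

Save some ink to pipette into thin discs, give them the old or new cure, and stain them alongside prints on days 1 and 3. Healthy discs with poor prints implicate printing, while better survival with the shorter cure implicates curing. If everything is poor on day 1, suspect the ink's pH or incomplete dialysis and try another batch. If everything starts well and then declines, go softer and thinner.

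Before Thursday, replot your existing stacks by distance from the strand surface. Dead edges suggest shear or drying, and dead cores suggest poor diffusion.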